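With pyruvate in their buffer, retinal pigment cells answer red light with a rise in nitric oxide fluorescence. Without fuel the response disappears, and with succinate it reverses, possibly because the fuels enter respiration at different points. A prediction made in one buffer can fail in another.

Fly larvae offer a second example. They abandon yeast containing Erwinia bacteria on nutrient agar, yet remain on agarose, where the bacteria probably lack the nourishment to make warning cues. The mechanisms may differ, but in both assays the supposedly neutral surroundings decide what living cells can do.

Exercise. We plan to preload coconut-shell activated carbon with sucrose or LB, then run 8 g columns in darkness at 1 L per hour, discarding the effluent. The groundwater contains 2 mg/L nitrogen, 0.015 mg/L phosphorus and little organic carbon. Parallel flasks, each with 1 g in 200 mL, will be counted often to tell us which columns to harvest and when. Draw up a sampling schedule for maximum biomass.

Solution. The flasks are being asked to speak for a differently nourished system. Where one essential runs out, growth stops regardless of the remaining fuel. They correspond to the agarose plate, with just 0.003 mg phosphorus available from the water. Sucrose will stall, LB will lead, and the schedule would send us to the poorer columns. Unlike the retinal cells, these microbes need no different fuel, because flow probably fills the gap.

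Base the schedule on minerals delivered over time. Each gram in a column sees 3 L daily, so by day eight it has been offered 48 mg nitrogen and 0.36 mg phosphorus. That covers the estimated 1.2 and 0.26 mg required by 24 mg sucrose. Since this sugar stays on the granules, expect several times more biofilm than with LB. Drop the flasks, sample the columns on days 4, 8 and 16, and plan the main sucrose harvest near day eight, as counts fall afterwards.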